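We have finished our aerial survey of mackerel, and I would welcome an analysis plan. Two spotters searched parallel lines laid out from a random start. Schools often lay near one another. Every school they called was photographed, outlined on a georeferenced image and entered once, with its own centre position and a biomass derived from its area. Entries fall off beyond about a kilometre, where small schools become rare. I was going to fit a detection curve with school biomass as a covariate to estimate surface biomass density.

Treating everything out to your farthest record as fully searched would make the biomass density too low, because you are losing schools with distance, particularly small ones.

The same pattern can be an artefact where spotters bundle schools into patches by eye, making several entries close by and a single entry far off. Total schools and biomass then stay constant across distance bands, and a strip estimate is preferable. Your schools were each outlined and entered once, so no bundling took place. Your decline in entries is already a decline in total schools, and the detection curve is the right tool.

First, measure the perpendicular distance from the track to each school centre, and total the on-effort line length, L.

Second, examine the histogram and cut off the sparse tail at a distance w. If the aircraft has a blind zone beneath it, exclude that zone and measure both distances and w from its outer edge.

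Third, fit half-normal and hazard-rate models with log school biomass in the scale term. Try sea state, glare and spotter as further covariates. Select by AIC, then inspect the quantile plot and the fit at short distances.

Fourth, take each school's biomass B and its predicted detection probability p, averaged over the retained width, and compute D = Σ(B/p)/(2wL). Tonnes and kilometres give tonnes per square kilometre. This weighting gives easily missed schools the larger correction they need.

Fifth, bootstrap complete transects, repeating the fit and density calculation each time. Include uncertainty in your conversion from area to biomass.

Last, describe the result as surface biomass, assuming certain detection at the nearest visible distance. Scaling up to the whole stock requires separate information on how much of it is at the surface.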